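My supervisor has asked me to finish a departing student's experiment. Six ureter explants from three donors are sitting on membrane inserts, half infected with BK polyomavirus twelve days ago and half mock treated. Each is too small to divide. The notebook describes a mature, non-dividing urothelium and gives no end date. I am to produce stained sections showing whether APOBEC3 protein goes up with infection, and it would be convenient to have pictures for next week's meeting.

I should fix all six at about day 21 and let the meeting go without pictures. Stopping around day 14 could give me extensive large T antigen and VP1 but a misleadingly blank APOBEC3 channel, because that protein shows up with lytic change and extrusion. I will co-stain with VP1 and count the virus-negative cells beside extrusion sites separately, against mock, as they carry most of the signal. Support for the exact day is slim, so I will check that my sections contain late foci before believing any negative.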